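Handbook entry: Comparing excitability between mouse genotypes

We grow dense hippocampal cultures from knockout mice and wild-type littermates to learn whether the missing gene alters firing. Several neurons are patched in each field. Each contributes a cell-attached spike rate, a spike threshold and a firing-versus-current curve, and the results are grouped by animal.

1. Approach with the least pressure that keeps the tip clean. Outflow and indentation trigger a calcium wave that can travel hundreds of micrometers. Gentleness weakens this response without abolishing it.
2. Release pressure, seal and start a timer. Reset it after every later approach, because failed attempts also stimulate the field.
3. **Wait 10 minutes, or at least 5, before measuring any cell there.** This matters most. Responding neighbors can fire roughly a quarter more during early current steps, which could distort a genotype difference.
4. Keep waiting even if the recording looks perfect. The wave occurs with bath solution in the pipette and leaves input resistance unchanged.
5. Log cell-attached spikes only after the wait, then break in and run the steps. This order keeps injected current out of your spontaneous baseline.
6. Match the delay across genotypes so that recovery time cannot masquerade as a phenotype.

This timing rests on limited evidence from rat cortical cultures at room temperature. To check ours, measure a recovered cell's threshold and gain, seal a neighbor, and remeasure at 2, 5 and 10 minutes. Assess cells that depolarized during the approach separately.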